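"Full infill" on a bioprinter seems to promise a gel as solid as a cast one. Yet gelatin methacryloyl printed among sacrificial particles is far softer than casting data predict, probably because particles lodge inside it and later melt away, leaving holes.

A temperature chart for pure poly(lactic acid) is similarly deceptive. It says that crystals grown below 100 °C are disordered, but with polyethylene glycol added, ordered ones can grow there. An analyst following the chart divides by the wrong reference heat and overstates crystallinity.

In both cases, knowledge of a standard material makes a variant seem more standard than it is.

**Worked case**

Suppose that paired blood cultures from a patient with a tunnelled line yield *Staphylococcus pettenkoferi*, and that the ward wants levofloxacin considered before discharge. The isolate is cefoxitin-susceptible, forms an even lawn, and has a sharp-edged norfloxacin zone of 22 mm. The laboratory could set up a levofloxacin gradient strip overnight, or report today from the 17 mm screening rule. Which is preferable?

The faster route uses a general benchmark without asking what is normal for this specimen's kind. If that normal value is displaced, the same reading has a different meaning. Staphylococci at large correspond to the casting and the pure polymer, and *S. pettenkoferi*, with typical zones near 36 mm, to the variant. A 22 mm zone passes comfortably while lying 14 mm below normal, so the likely error is false reassurance.

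Choose the strip. Levofloxacin-resistant isolates of this species can produce 22–25 mm, probably because the generous baseline keeps them above the cutoff. The diameter cannot settle the matter either way, so hold the report until the minimum inhibitory concentration is known. At 1 mg/L or a little lower, report "susceptible, increased exposure", as for any value down to just above 0.001 mg/L. Above 1 mg/L, confirm by broth microdilution and report resistance, overriding the screen.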